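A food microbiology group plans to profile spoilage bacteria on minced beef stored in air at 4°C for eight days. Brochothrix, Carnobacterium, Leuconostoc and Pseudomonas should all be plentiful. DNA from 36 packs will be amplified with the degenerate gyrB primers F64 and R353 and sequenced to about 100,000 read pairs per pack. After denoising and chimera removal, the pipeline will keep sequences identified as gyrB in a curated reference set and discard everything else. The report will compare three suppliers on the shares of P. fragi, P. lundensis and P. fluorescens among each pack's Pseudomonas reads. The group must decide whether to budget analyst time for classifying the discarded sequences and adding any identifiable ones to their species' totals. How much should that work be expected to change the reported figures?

It depends on whose sequences end up in the discard pile, so let's start with what these primers could amplify besides their target. The obvious candidate is parE, the topoisomerase IV paralogue of gyrB. Degenerate gyrB primers can pick it up, particularly in Firmicutes such as Brochothrix, Carnobacterium and Leuconostoc. With those genera plentiful, we could discard a sizeable fraction of the run, much of it identifiable to species.

That would matter if we were reporting whole-community composition. But our figures are shares among Pseudomonas reads, so recovered Firmicute sequences enter neither the numerator nor the denominator. The same goes for bovine DNA and other unrelated products.

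Could they cost us too much depth? Even if Pseudomonas gyrB made up only 5% of 100,000 pairs, we would have 5,000 per pack. The standard error on a 50% share would be the square root of 0.5 × 0.5 / 5,000, or about 0.7 percentage points, which should be small beside variation between packs.

Could Pseudomonas contribute parE too? It has the gene, although I'd expect these primers to favour its gyrB. Any such reads would come from organisms we had already counted. If the three species yielded them in the same proportion, adding them would leave the shares unchanged. If they yielded them unequally, adding them would introduce a bias, so we would gain nothing either way.

The remaining possibility is that real Pseudomonas gyrB gets rejected because a supplier's strain is missing from the references. That could shift the shares, but all three are well-sequenced species, and a strain variant should still be recognisable as gyrB. Telling close relatives apart within the P. fluorescens complex is harder, but that concerns the reads we keep, and searching the discards wouldn't resolve it.

We should therefore run the pipeline as planned and not budget the analyst time. I'd expect the extra work to move the reported shares very little, probably by a percentage point or less, and to leave the supplier comparison intact. I'm fairly confident of that, even if the discard pile turns out to be large.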